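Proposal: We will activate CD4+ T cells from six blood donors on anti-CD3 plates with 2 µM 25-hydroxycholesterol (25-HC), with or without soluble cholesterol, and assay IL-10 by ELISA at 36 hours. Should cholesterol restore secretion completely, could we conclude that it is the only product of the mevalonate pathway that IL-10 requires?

Review: Your inference needs the inhibitor to keep working after the supplement goes in. A supplement that cancels the inhibition brings back everything the pathway makes, and the endpoint looks just as it would after a true bypass.

Feedback predicts that cholesterol will reinforce repression by 25-HC. In these cells, however, it restores SREBP-2 target transcripts, for unknown reasons. Intermediates may therefore return too, and you could dismiss the very one that matters.

Even complete rescue cannot show that cholesterol was limiting until you have measured those genes in the rescued cells. Give each donor vehicle, 25-HC, cholesterol and the combination, and run qPCR for LDLR, HMGCS1, FDFT1 and DHCR7, relative to that donor's vehicle. If they stay low while IL-10 returns, bypass is probable. If they recover, as I expect, claim only that cholesterol counteracted 25-HC, and leave the intermediates open.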